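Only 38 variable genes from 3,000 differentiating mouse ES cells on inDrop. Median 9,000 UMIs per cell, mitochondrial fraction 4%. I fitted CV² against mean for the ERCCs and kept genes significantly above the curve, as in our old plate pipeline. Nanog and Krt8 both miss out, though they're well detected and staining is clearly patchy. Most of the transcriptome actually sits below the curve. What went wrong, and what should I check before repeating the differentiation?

Your ERCC curve almost certainly overestimates the technical noise. Endogenous genes carry technical plus biological variation, so most should sit on or above a valid baseline. Your cell metrics look healthy, and I'd reanalyse before repeating anything.

The likely causes, in order, are these:

- The ERCCs have noise that your genes don't share. In droplets they can be much noisier than endogenous genes, whose technical noise is nearly Poisson once cell totals are accounted for. This may not hold in every setup, so check yours. Plot total ERCC UMIs per cell, split by library. Spread well beyond Poisson, with the spikes rising and falling together, points to this.
- Normalisation has inflated their variance. Spike input doesn't scale with cellular RNA content, so dividing by cell totals adds variation. If ERCC CV² is lower in raw counts, this is contributing.
- The fit is poorly constrained. Check whether only a few ERCCs are detected, and whether they span the means of Nanog and Krt8.

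The quickest diagnostic is to plot CV² against mean on log axes for raw gene and ERCC counts, adding the Poisson line, CV² = 1/mean. Most genes should follow that line at low expression and level off above it at high expression. ERCCs above the gene cloud indicate extra spike noise, whereas a curve that misses the ERCCs indicates a bad fit.

In all three cases, remove the ERCCs and calculate a Poisson baseline, since even a curve fitted to your genes absorbs biological variation. For a gene with counts k in n cells with endogenous totals N, take M = Σk/ΣN and V = Σ[N(k/N − M)²]/(n − 1). Sampling alone gives V/M near 1, so check that weakly expressed genes sit there. Set a false discovery cutoff by simulating Poisson(N × M) counts, and take the top 1,000 to 2,000 passing genes by V/M. Ranking by Poisson Pearson residual variance is essentially equivalent.

Nanog and Krt8 should then rank well, with Nanog, Esrrb and Zfp42 opposing Krt8 and Krt18 along an early PC. If that structure is missing, stain cells before and after dissociation to see whether you're losing a population, and use RNA FISH to check that the patchiness extends to mRNA. You can leave the ERCCs out of future droplet runs.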